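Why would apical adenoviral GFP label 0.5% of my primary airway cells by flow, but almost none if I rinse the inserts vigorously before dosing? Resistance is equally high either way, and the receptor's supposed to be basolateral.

My best bet is that the rinse removes the cells that were being infected. Loosely attached or extruding cells above the tight junctions can expose the receptor, CAR, to the lumen. Flow counts them as positives, while resistance stays high because the layer beneath is sealed.

In order of likelihood, I'd consider:

1. Superficial, poorly polarized cells account for the signal. Standardize the rinse, and reduce seeding density if you see piling.
2. Leftover rinse fluid dilutes the inoculum, or rinsing triggers mucus release that traps virus. Aspirate consistently and allow a few hours of recovery.
3. A small, integrated population is susceptible from above, as airway cells can have a little apical CAR. This alone explains the rinse effect poorly.

The quickest test is to dose unrinsed inserts, wait for GFP, and then rinse half vigorously just before flow, keeping the washings. If the positives leave in the wash, they were loose by then. Confirm with confocal stacks stained for ZO-1 and nuclei, checking each green cell in side views and counting integrated and overlying cells separately.

Airway epithelium can also expel cells infected within the sheet, so check undosed inserts and an earlier time point. Overlying cells that are present without virus and removed by rinsing support the first explanation. Positives that appear within the sheet and only later above it suggest real entry followed by extrusion.

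If the positives are integrated instead, compare rinsing immediately before dosing with rinsing the previous day. Include an EGTA-pretreated insert to show that rinsed cultures can be infected once the junctions open. Until then, I wouldn't report the 0.5% as apical transduction of intact epithelium.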